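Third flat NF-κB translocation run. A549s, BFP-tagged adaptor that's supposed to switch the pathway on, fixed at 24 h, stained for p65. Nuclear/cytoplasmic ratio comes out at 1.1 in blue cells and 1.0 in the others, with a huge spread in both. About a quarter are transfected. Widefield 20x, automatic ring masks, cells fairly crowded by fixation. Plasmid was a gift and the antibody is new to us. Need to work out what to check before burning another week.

First find out whether the assay can see translocation at all. Treat untransfected, subconfluent A549s with 10 to 20 ng/ml TNF-α for 30 minutes, alongside untreated and secondary-only wells. Fix in 4% formaldehyde and permeabilize with 0.2% Triton. You should see p65 shift from cytoplasm to nucleus by eye. If it doesn't, titrate the antibody or borrow a validated one.

My main suspect is the measurement, because rings in crowded cultures pick up neighbors and widefield haze flattens ratios. Overlay the masks on your existing images today and hand-score 50 blue cells. If your eyes and the numbers disagree, subtract background, erode the nuclear mask, narrow the ring to 2 or 3 pixels and aim for 50 to 60% confluence at fixation. If you use DAPI or Hoechst, switch to a far-red nuclear stain, since both overlap BFP and would scramble your transfection calls.

The non-blue cells may also be activated by cytokines from the blue ones, which would hide a real effect. Use separate BFP-only wells as your baseline, comparing all cells first, then blue with blue and non-blue with non-blue. If both groups are higher in the adaptor wells, the adaptor is working and may be signaling to neighbors.

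Send the gift plasmid for whole-plasmid sequencing now, as blue fluorescence doesn't prove the adaptor is intact.

If those checks pass, fix at 8, 12 and 24 hours with a BFP-only control, because IκBα feedback can return p65 to the cytoplasm despite continued signaling. An NF-κB luciferase reporter or IL-8 ELISA will catch activity that snapshots miss. If that is flat too while TNF works, move the tag to the other end.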